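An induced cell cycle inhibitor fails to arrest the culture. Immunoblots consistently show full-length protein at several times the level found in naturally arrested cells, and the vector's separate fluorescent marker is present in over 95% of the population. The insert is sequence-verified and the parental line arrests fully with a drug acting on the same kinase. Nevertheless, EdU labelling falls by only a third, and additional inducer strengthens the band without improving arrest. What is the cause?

Most likely, only about a third of the cells express enough inhibitor. A blot averages the population, and a separate marker shows that the vector is present, even when its inducible promoter is silenced. Extra inducer then boosts expression in cells that have already arrested.

Co-stain for the inhibitor and EdU after induction. If the labelled cells lack inhibitor, isolate uniformly inducing clones or rebuild in a silencing-resistant vector. Use early passages and keep them strictly uninduced, because leaky expression selects for nonresponders.

If strongly expressing cells still incorporate EdU, check localisation. Cytoplasmic protein or an interfering tag would call for an untagged or nuclear-targeted version. If it is nuclear and untagged, test kinase binding by co-immunoprecipitation.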